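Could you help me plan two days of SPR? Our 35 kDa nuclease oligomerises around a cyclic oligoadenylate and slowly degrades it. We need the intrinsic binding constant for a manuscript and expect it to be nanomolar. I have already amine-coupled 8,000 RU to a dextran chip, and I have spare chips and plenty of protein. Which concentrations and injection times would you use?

Settle surface density first. At that loading, neighbours may assemble into active enzyme, and the fit will count product release as dissociation. With fast release, KD is inflated by roughly 1 + f × kcat/koff, where f is the fraction of bound ligand in active oligomers. For a tight binder, even slow cutting can cause an error of tens of times, although evidence for that size is thin.

1. Obtain a non-cleavable analogue, fully 2′-fluoro if the 2′-OH is the nucleophile. Verify by HPLC that it survives your enzyme.
2. Couple six twofold protein dilutions, from 1 µM to about 30 nM.
3. Run both ligands over each surface in single cycles, using threefold steps from 0.1 to 200 nM, 120 s injections and 600 s dissociation.
4. Plot the 1:1 KD against immobilised RU. Report the native ligand's low-density plateau, checking that the analogue agrees.

If signal disappears before the curve flattens, give an upper bound and quote the analogue as a surrogate whose modification may affect binding. If the analogue also shifts with density, investigate avidity or mass transport.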